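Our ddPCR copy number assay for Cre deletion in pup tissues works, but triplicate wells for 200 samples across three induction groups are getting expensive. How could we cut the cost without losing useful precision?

Run one well per sample. Each well already contains thousands of independent partitions, and with good loading the counting error on the target to reference ratio is around 2%, usually far below the variation between pups. Single wells, 20 duplicates and controls would take you from 600 wells to about 230, saving roughly 60%.

You can confirm this for free with your existing triplicates. Reanalyse them using only the first well of each and compare group means and standard deviations. If the SD between wells is under a third of the SD between pups, dropping replicates widens your confidence intervals by less than 4%.

To make single wells dependable:

- Load about 30 to 60 ng of mouse DNA per 20 µL reaction, which gives roughly 0.5 to 1 reference copy per droplet on a QX200.
- Duplex the target and reference so that pipetting error largely cancels.
- Digest with an enzyme that cuts outside both amplicons to help the DNA partition evenly.
- Include a no-template well, a Cre-negative floxed sample and a known partially deleted sample on every plate.
- Set rerun rules beforehand, such as fewer than 10,000 accepted droplets or poor cluster separation, and budget for 5 to 10% repeats.

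Keep two or three merged wells for dilute samples or those with very little deletion. If you measure loss of the floxed allele, 5% deletion is a small difference between two large numbers, and an assay for the recombined junction will serve you better than extra wells. If a group was induced by one injection to the dam after the first week, allow for deletion as low as 1%, depending on locus and tissue. Excised DNA can also persist as circles that count as undeleted, so check a few samples from each group with a calibrated junction assay.

If you need further savings, run the key tissue from every pup and secondary tissues from a subset. qPCR is cheaper if you only need to separate good induction from failure. I wouldn't pool pups, because you would lose the variation needed to compare groups.

Spread all three induction groups across each plate, and fill complete columns of eight so that you don't pay for partly used cartridges.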